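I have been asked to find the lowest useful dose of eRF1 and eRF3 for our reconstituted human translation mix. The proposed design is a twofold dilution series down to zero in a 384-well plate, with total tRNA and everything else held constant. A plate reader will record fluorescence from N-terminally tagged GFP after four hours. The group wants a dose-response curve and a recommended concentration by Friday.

What will the zero-dose wells actually make? The curve assumes that their ribosomes remain stuck. Over four hours, though, a mismatched tRNA may get past the stop, and GFP with a tail may still fluoresce. I could get a nearly flat curve and recommend far too little factor.

I need to choose the dose by protein length. I'll count codons to the next in-frame stop and the message end, multiply by 0.11 kDa, and pick a suitable gel. After reading the plate, I'll blot each dose for the tag and inspect whole lanes. A well lacking eEF2 will define failed synthesis.

I'll also run aliquots with and without RNase A on a neutral-pH gel, alongside a known stalling construct. Upper bands that survive suggest extensions, and those that collapse indicate attached tRNA. My recommendation will be the lowest dose at which the correctly sized share of product levels off.

This reasoning rests on one luciferase system, and reports elsewhere disagree. I'll check the zero and full doses first to see how our GFP behaves.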